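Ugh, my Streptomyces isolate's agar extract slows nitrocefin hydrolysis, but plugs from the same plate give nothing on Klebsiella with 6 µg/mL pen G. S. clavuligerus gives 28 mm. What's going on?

Most likely 6 µg/mL is too little penicillin to reveal a weak or scarce inhibitor. At that dose, even partly inhibited β-lactamase can probably protect the lawn. Nitrocefin is much more sensitive, and S. clavuligerus gives big zones even on insensitive plates.

Retest on matched plates with 0, 6 and 60 µg/mL, looking for a zone that needs penicillin. Treat 60 as a starting point: if the lawn thins, measure the MIC on agar and retest at a quarter and half of it.

Also put concentrated extract on discs. A penicillin-dependent zone points to low titre, so try other media and harvest days.

If that's blank, run nitrocefin with a Klebsiella lysate. Inhibition suggests the compound isn't getting into cells, while none suggests it misses that β-lactamase. Either way, you can follow it with your original enzyme assay.

Before scaling up, check uninoculated agar extract at matched pH and solvent, since that alone can slow hydrolysis.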